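An organism with plenty of its obvious food can still lack something it needs, and the consequences are easily blamed on whatever is being tested.

Mouse pups separated from their mothers and weaned early onto recovery gel are underweight and high in stress hormone. On moistened chow, they stay near normal. The gel is poor in protein and vitamins, so the apparent separation effect is possibly malnutrition.

Similarly, Corynebacterium lacking lactate dehydrogenase grows poorly in oxygen-limited fermentors without urea, despite having glucose. Urea restores growth, possibly by supplying nitrogen or carbon dioxide. In both cases, a background choice about feeding decides the verdict.

Users should bear this in mind when booking larval assays.

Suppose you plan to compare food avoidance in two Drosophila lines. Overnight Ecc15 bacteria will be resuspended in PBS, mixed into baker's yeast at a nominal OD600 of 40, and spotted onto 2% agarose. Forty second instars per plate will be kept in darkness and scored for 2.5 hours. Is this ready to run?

It depends on living cells performing on supplies that nobody has checked, and undersupplied cells can look incapable. The yeast corresponds to the gel or glucose: it looks like enough. Unlike the pups, though, the animals being scored are not the ones apparently going short. The bacteria are, so the remedy must reach them. Expect essentially no larvae to leave, making both lines seem indifferent.

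The plate is part of the stimulus. Stationary-phase Ecc15 apparently must resume metabolism to become repellent, and yeast paste alone is insufficient. Replace the agarose with LB agar, spot 100 µL of mixture, and leave it for 30 minutes at room temperature before adding larvae. Most normally responsive larvae should be gone by 2.5 hours. Include clean yeast on LB, where they should stay, and then compare your lines.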